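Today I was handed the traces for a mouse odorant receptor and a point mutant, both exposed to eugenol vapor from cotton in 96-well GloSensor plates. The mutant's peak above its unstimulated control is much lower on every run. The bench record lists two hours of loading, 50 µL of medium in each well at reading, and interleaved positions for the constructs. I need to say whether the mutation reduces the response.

These traces arise when vapor dissolves in the medium, activates the receptor and raises cAMP, which the reporter turns into light. That output falls when cells sit under a thin layer, so a construct left with less medium can look defective. Here both constructs had the full 50 µL, and their interleaved positions gave them similar exposure to evaporation. Liquid depth does not explain the gap. I will compare the background-subtracted peaks across runs as usual and report that the mutant responds less strongly in this assay.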